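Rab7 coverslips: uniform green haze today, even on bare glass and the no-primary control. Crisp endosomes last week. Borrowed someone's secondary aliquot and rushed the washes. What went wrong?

My best bet is the borrowed secondary, probably too concentrated, with the rushed washes leaving the excess behind. Haze without primary clears the Rab7 antibody, and signal over bare glass points to fluorophore on the surface or in the mountant.

1. The secondary may have been too strong or had deteriorated. Ask the owner about its concentration, age and target species. Go back to your own if possible, at about 2 to 4 µg/ml (1:500 to 1:1000 of a 2 mg/ml stock).

2. Unbound secondary may have carried over into the mountant. Give three or four 5 minute washes in plenty of PBS, then wick off the liquid before mounting.

3. The mountant or imaging settings may have changed. This is less likely, but last week's slide and a blank coverslip in today's mountant will check both in minutes.

To separate the first two, focus away from the cells on a confocal. A glow throughout the mountant means free antibody or dye, which should wash out. A thin bright sheet at the glass means stuck antibody, which calls for less secondary and a proper block, such as 3% BSA for 30 to 60 minutes.

Today's coverslips may be salvageable. Remove any sealant, soak them in PBS until they lift freely, wash three times for 10 minutes and remount. If the haze clears but there are no endosomes, suspect a dead secondary or one against the wrong species, and restain with yours.

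Next time, include a no-primary coverslip for each secondary. If only the borrowed one stays hazy after full washes, stop using it.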